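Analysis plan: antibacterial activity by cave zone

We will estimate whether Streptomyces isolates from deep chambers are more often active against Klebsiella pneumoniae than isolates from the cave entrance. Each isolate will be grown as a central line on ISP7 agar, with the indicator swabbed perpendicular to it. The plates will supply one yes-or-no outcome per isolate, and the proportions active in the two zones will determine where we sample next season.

Outcome definition. On ISP7, K. pneumoniae grows beside some Streptomyces isolates but is partly or completely inhibited farther off. Classifying by the adjacent gap would count these as inactive and could distort the comparison between zones. We will therefore compare each streak, over its full length, with an identically inoculated ISP7 control carrying an inactive isolate. We will record the start and end of every stretch of absent or impaired growth. Each zone's numerator will include all isolates causing inhibition at any distance, including those with a gap of zero.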